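A biochemist would naturally assume that swapping phosphorylation sites for alanine merely prevents phosphorylation. Yet the swaps can also loosen a partner's grip on nearby motifs, probably because it touches the flanking residues. Phosphate then gets credit for both losses. Any alteration can have more consequences than its label suggests.

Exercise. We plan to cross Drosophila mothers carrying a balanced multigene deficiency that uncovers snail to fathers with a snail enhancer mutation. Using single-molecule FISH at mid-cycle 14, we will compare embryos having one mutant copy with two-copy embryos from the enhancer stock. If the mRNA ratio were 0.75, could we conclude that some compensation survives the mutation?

Solution. Like the alanine swaps, the deficiency reaches past its target. Losing a snail copy corresponds to losing phosphate, and the mother's shortage of neighbouring genes to the loosened grip. Analogy cannot give the direction, but such mothers can raise zygotic snail expression, probably through their eggs. A true ratio of one half, meaning no compensation, can thus appear as about three quarters.

The conclusion must wait for the reciprocal cross. Mate deficiency fathers to enhancer-stock mothers, so that test and control embryos share a maternal genotype, and run both directions together. Report both ratios with bootstrap intervals, and claim residual compensation only if the paternal-deficiency ratio clearly exceeds 0.5.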